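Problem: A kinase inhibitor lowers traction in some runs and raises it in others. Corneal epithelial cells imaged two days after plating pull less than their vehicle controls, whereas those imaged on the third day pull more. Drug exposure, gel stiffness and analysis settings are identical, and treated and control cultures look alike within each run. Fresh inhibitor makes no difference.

Possible cause: The older sheets have closed. Closure can cut control traction by more than half while treated cells stay level, reversing even well-matched comparisons. Few systems have been checked, so confirm this in yours.

Remedy: Vary seeding to image vehicle and inhibitor at about 80% and full coverage on the same day, in at least three experiments. Never pool almost closed fields with closed ones. Estimate how ln(inhibitor/vehicle traction) differs between states, with a confidence interval. Plot absolute traction to see which group shifts, and report each state's effect separately.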